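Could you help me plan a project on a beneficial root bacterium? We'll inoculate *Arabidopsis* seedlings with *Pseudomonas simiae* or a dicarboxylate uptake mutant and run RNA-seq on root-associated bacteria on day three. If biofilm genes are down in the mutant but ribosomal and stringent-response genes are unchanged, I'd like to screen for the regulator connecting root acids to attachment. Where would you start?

Start by testing whether the mutant can induce anything on roots. In a host, uptake mutants can lose that ability broadly despite normal ribosomal and stringent-response transcripts, so it is worth checking yours.

Put an unrelated inducible fluorescent reporter in both strains and confirm it in culture. Induce on separate seedlings shortly after inoculation and on day three, alongside vehicle controls, and compare the proportions of bacteria responding. Troubleshoot if wild type fails or the mutant never responds. If the mutant alone stops responding, call the defect general. If both respond on day three, begin your screen.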